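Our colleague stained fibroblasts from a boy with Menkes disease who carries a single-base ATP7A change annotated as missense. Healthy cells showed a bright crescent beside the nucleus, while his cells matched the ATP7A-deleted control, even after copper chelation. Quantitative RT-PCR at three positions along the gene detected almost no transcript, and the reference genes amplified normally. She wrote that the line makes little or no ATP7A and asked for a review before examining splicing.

The usual approach reads blank staining as missing protein, and its flaw is that endogenous ATP7A is visible mainly when concentrated in the Golgi. A normal amount spread through the cell can look like none. That possibility matters when a missense line has normal transcript, and a Western blot is then needed to separate dispersal from loss.

Here the transcript is almost absent, so the cells have too little message to make a normal amount of protein. Her reading stands. She should go ahead and sequence RT-PCR products spanning the affected exon.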